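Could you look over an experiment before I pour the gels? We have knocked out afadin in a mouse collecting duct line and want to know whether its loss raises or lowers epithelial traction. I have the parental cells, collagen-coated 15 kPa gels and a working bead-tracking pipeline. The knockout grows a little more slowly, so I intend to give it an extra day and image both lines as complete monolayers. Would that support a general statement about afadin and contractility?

The most useful change is to measure both lines at about 80% coverage as well. Normal epithelial cells can lose nearly two thirds of their traction as a sheet closes. A mutant that holds a middling value throughout would look stronger in your monolayers and weaker shortly before closure. Evidence for this reversal is limited to MEK inhibition in one line at one stiffness, but a junctional knockout gives you good reason to test for it.

1. Set up four conditions: parental and knockout, each at about 80% and fully closed. Never count a field with small gaps as closed. Add cell pairs only if you want cell-cell forces.
2. Replace the extra day with heavier knockout seeding. Pilot densities that bring all groups to their targets after the same culture time, including intermediate coverages to locate any parental decline.
3. Run the conditions side by side. Start with two or three gels each in three or more independent experiments, and adjust for pilot variability.
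4. Log coverage, cell density and root mean square traction for every field. From the traction components, compute T = sqrt(mean(tx² + ty²)) under cells only, with unchanged reconstruction settings.
5. Average fields within gels, then gels within experiments. Find E = ln(T_knockout / T_parental) for each state, and estimate E_closed − E_80% with a confidence interval across experiments. Combining the states could cancel opposite effects.
6. Graph both lines' absolute traction against coverage and ask which one changes. Graph it against density too, because your slower-growing line may be less crowded.

If only the parental line declines, write that the knockout lacks the fall in traction at confluence, provided its flat response is tightly estimated and above noise. A higher monolayer value alone would not show greater contractility. If you can manage only monolayers, name that state and say the direction may differ at other coverages.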